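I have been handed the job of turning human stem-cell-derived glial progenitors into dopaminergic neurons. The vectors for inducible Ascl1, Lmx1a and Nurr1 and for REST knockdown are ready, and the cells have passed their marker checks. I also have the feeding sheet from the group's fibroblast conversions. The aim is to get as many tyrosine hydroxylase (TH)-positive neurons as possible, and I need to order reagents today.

My starting cell should decide the medium. Fibroblasts benefit from CHIR99021, but in glial progenitors it lowers TH yield, and the usual NDiff227 base does poorly too. I will therefore switch to B27/Neurobasal on day 3, keep doxycycline and growth factors, and add no CHIR99021, SMAD inhibitors or valproate. I expect roughly tenfold better TH efficiency than NDiff227 with those additives would give. Since the evidence is slim, I will check independent batches on day 14, counting TH-positive cells because TAU alone would hide the difference.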